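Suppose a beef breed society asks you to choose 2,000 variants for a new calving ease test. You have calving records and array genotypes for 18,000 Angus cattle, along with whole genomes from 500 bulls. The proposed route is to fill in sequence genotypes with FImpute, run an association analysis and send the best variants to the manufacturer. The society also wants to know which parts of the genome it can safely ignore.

Both answers depend on genotypes you never observed. In some stretches, sequence variants are unusually plentiful while the array has too few markers to distinguish haplotypes. Feed in every filtered variant, and one such stretch may cost you the run for an entire chromosome. If the program survives, poor genotypes there can make a real effect disappear.

So, before ranking anything, tally both kinds of site in each megabase and compare them with the chromosome's medians. Mark windows short of array markers, particularly those with surplus variants. Nobody has a validated threshold, so treat these as suspects. When a chromosome aborts, delete its worst block from both genotype sets and the map, reindex, and try again. Otherwise, keep the suspects in and labelled.

Now test them. Withhold a fifth of the bulls at a time, mask them to the array, and correlate imputed with true genotypes, window by window. Below about 0.7, require direct genotyping before a hit earns a place on the product. And tell the society that deleted intervals are untested. Neither those nor the inaccurate windows can be declared safe to ignore.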